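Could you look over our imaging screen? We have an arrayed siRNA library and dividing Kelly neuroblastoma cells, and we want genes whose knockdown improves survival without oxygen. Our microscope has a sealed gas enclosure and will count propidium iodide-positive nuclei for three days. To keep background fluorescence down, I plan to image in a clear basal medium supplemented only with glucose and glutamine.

Add 10% serum to the imaging medium, deoxygenate it, and avoid starving the cells beforehand. Otherwise your controls may barely die, apparently because resting cells make less protein and can meet their ATP needs from glucose. Expect knockdowns that slow translation to protect, so include 5 µg/mL cycloheximide as a reference and measure protein synthesis in hits. First image cells with and without serum, in air and hypoxia, through 72 hours. Evidence for this effect comes from one line, and serum reduction worsens hypoxic death in some non-neuronal tumour lines.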